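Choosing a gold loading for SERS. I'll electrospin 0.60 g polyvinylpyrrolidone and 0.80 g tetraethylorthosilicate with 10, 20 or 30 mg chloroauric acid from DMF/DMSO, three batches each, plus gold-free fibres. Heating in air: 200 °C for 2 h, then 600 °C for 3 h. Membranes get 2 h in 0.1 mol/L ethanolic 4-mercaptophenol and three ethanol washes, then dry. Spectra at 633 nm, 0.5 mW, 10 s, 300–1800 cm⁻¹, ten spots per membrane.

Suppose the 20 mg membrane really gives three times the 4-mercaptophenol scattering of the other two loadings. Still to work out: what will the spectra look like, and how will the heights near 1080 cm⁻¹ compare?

Let's follow the solids first. Our 0.80 g of tetraethylorthosilicate gives at most about 0.23 g of silica, and the chloroauric acid gives roughly 5, 10 or 15 mg of gold. Heating leaves that gold as metal particles, at roughly 2–6% by weight. The polymer could leave char, whose broad bands near 1350 and 1600 cm⁻¹ would obscure the spectrum. However, three hours at 600 °C in air should burn it out of such thin fibres, and our gold-free membrane gives us a check.

Now we follow the thiol. At 0.1 mol/L it is in large excess, so two hours should coat the accessible gold. Ethanol removes free molecules while the gold–sulfur bonds keep the monolayer in place. Some gold will be buried in silica and contribute little, but that is already included in the threefold difference we are supposing.

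Finally, we follow the light. Silica has a Si–O stretch near 1080 cm⁻¹, so could it add to our peak and flatten the comparison? A background equal to the weaker thiol signal would turn 3:1 into 2:1. But that band, although intense in the infrared, is weak and broad in Raman. At 0.5 mW it should be small beside a narrow, surface-enhanced aromatic band, and a local baseline will remove it along with any smooth gold emission.

We should therefore see the same 4-mercaptophenol pattern on all three gold membranes: a strong ring and C–S band near 1080 cm⁻¹, with others near 390, 640, 825, 1010, 1170, 1490 and 1590 cm⁻¹. The gold-free fibres should show only weak, broad background. Baseline-corrected heights near 1080 cm⁻¹ should be about 1:3:1 for 10, 20 and 30 mg, making 20 mg the loading to choose.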